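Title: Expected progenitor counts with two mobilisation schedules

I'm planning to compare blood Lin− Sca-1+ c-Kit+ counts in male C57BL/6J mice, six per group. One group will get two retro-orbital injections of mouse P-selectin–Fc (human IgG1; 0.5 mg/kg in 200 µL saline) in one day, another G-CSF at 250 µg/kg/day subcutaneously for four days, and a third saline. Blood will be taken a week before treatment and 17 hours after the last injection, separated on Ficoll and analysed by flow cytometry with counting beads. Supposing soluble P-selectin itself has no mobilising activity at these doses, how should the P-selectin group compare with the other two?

If P-selectin itself does nothing, I need to ask whether anything else in that injection could mobilise progenitors. Human IgG1 Fc does bind mouse Fc receptors, and saline does not control for it. However, a 25 g mouse receives only about 12.5 µg per injection, giving roughly 10 µg/mL in plasma against hundreds to thousands of µg/mL of its own IgG. Unaggregated Fc at that level is a weak stimulus. Binding of the fusion to leukocytes could cluster some Fc, but it would have to provoke substantial inflammation to leave progenitors raised 17 hours later, which seems unlikely at this dose. An antibody response to the human protein would take days.

I also consider endotoxin. At a typical specification of under 1 EU/µg, both injections together would deliver at most a few nanograms, well below the microgram doses generally used to mobilise progenitors. Only a badly contaminated preparation would change my expectation.

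I therefore expect the P-selectin group to look like the saline group and its own baseline, with low counts and some scatter because these cells are rare in resting blood. The G-CSF group should be clearly higher than both, by roughly tenfold or more, since mobilisation after four days of dosing should still be evident at 17 hours. An Fc-only control would be useful for interpreting an unexpected rise, but I would not predict one from the tag.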